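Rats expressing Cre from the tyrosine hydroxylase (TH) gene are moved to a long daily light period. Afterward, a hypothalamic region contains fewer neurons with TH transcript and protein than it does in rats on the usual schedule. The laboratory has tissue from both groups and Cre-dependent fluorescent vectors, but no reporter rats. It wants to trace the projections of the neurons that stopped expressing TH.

Start from what each measurement requires. A TH stain requires detectable TH product, whereas viral recombination requires enough Cre protein. When the gene quiets, Cre may persist or be supplied by transcription below detection. Equating TH loss with Cre loss could therefore rule out a workable experiment.

Suppose a control region holds M cells with both Cre and TH, and B cells with Cre alone. Treatment silences TH in S of the M cells, and a fraction r of those retain Cre. Without cell death, treated animals have:

Cre-positive, TH-negative cells = B + rS

Total Cre-positive cells = M + B − (1 − r)S

If r is near one, the TH-negative fraction rises while the total holds. If r is near zero, the total falls by S. The procedure follows from this difference.

1. Measure specificity, M/(M + B), in age-matched controls.

2. Make the decisive measurement by staining both groups for Cre at the intended injection time, with TH protein and separately with TH transcript. Calculate each rat's TH-negative fraction of Cre-positive cells. A rise with stable totals indicates access. Repeat at other times to locate the window.

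3. Inject promptly, since r may decline. Herpes simplex vectors label within about three days, whereas AAV usually peaks after weeks.

4. Count every labeled cell, then classify by TH and transmitter. Final staining cannot tell whether a cell lost TH before or after injection.

5. Measure leak in Cre-negative rats, and assess death through apoptosis staining and total neuron counts.

6. Let e be the fraction of Cre-positive cells that the vector labels. The excess D of labeled, TH-negative cells over controls should approximate erS. Compare D/e with the fall in TH-positive cells in the same region. A shortfall suggests missed cells.

Support for retention comes from limited work on other drivers in neonatal mice, so step 2 must establish it in these rats. If Cre has disappeared, inject earlier or obtain a permanent lineage label.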